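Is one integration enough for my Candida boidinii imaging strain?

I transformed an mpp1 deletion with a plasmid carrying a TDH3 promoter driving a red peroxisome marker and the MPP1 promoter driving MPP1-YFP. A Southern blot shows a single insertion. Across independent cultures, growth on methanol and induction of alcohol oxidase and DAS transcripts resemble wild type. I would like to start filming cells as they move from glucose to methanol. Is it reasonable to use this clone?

Yes, go ahead with it. A single insertion becomes a problem when TDH3 drives the cell's only MPP1 gene. The native gene is strongly induced by methanol, whereas TDH3-driven supply can decline after the switch. In C. boidinii, that leaves too little activator for growth on methanol, and even several copies may give sluggish growth with lingering formaldehyde. Such a design calls for comparing copy numbers against the induced native level.

On your plasmid, TDH3 drives only the red marker. MPP1-YFP is controlled by the MPP1 promoter, so the cause of that shortage is absent. One copy under its own promoter is the standard way to complement a deletion, and your growth and transcript results support the usual reading that the fusion works. There is no reason to hunt for multicopy clones, particularly as surplus Mpp1 can itself lower target expression in this yeast.

Freeze a stock and set up the imaging normally. Include unlabeled cells to judge autofluorescence, check for bleed-through between channels, and keep illumination gentle. Take a glucose baseline, wash the cells into methanol medium, and begin filming.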